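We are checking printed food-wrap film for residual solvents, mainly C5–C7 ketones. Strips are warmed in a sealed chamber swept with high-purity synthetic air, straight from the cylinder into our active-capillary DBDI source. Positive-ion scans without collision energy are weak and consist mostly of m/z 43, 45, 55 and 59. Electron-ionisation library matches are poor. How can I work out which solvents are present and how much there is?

Treat those peaks as possible fragments of protonated ketones. In very dry air, the dominant reagent can be m/z 29, probably N₂H⁺. Its proton transfer releases about 320–350 kJ/mol, which can fragment small ketones almost completely. The result resembles collision-induced dissociation (CID) of MH⁺, so electron-ionisation libraries and searches for NO⁺ adducts will mislead you.

First, scan a blank from m/z 10. Peaks at 29, 30 and 32 indicate dry chemistry, whereas water clusters at 37 and 55 indicate humid chemistry.

Most importantly, bubble about three quarters of the inlet flow through pure water and allow at least eight minutes to equilibrate. Look for MH⁺ at 87, 101 and 115, plus hydrates. Quantify against standards at that same humidity.

Then fragment each MH⁺ in argon, starting near 20 V. Return to dry gas at unchanged source settings, let the reagent ions settle, and look for shared fragments. Straight-chain methyl ketones favour 45, while branched isomers can favour 59, 41 or 43.

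The mechanism is inferred from limited evidence, so run your own standards in both modes and keep separate references.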